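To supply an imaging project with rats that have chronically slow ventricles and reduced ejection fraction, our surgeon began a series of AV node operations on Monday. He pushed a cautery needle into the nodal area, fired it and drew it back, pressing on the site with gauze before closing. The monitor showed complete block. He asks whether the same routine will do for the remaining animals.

That routine risks many deaths from hemorrhage, as a heated needle grips the muscle and tears it when drawn back. He can obtain enduring block without entering the tissue. He should place a rounded, polished wire, 0.8 mm across, on the myocardium between fat pad and aorta, then deliver 20 W in coagulation mode for 5 seconds. The aorta must remain untouched, and a 2 mm tip usually hits it fatally. Because other groups report mixed outcomes, he should confirm survival and month-long block in a small pilot.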